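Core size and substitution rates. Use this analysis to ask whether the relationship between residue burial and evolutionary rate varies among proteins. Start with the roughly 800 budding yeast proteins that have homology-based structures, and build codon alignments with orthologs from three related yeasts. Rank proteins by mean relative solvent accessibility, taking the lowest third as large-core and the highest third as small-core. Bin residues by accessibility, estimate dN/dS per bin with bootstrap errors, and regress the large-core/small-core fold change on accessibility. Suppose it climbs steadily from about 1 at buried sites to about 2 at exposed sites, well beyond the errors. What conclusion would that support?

Consider what a residue experiences as its protein folds and flexes. A buried side chain stays tightly packed in either class of protein, so most replacements are costly. An exposed one mostly meets water, and a large core could plausibly keep the fold intact after a mildly destabilising surface change. Your pattern fits that picture, although it records accumulated selection and does not measure stability.

You might worry that splitting into thirds creates the trend. Cutoffs affect how strongly the groups contrast, but if all proteins shared one relationship between burial and rate, matched bins would give a ratio near one wherever you cut. A steady doubling is very unlikely to come from that choice.

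Expression could also differ between groups. However, a general slowing would shift buried and exposed sites together, whereas your groups agree at buried sites. It would need a strongly surface-specific effect to explain the climb.

You can conclude that the relationship between burial and evolutionary rate varies among proteins, with dN/dS rising more steeply with exposure in large-core proteins. Buried residues are similarly constrained in both groups, while exposed residues evolve about twice as fast in large-core proteins. Greater stability buffering is a plausible explanation that remains to be tested.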